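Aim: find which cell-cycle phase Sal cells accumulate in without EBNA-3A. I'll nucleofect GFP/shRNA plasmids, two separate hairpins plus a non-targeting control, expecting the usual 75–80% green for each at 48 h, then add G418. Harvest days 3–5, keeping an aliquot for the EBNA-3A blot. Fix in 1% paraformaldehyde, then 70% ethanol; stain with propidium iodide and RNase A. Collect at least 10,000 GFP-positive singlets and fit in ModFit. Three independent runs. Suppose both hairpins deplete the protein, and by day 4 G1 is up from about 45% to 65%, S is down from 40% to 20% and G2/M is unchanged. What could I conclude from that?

Let's follow a cell through. It is nucleofected, recovers, makes GFP and hairpin, and meets G418 at 48 hours. Those stresses can slow cycling, but a control cell experiences them too. With the matched control still at 40% S phase, they can't explain the shift. Crowding would affect the faster-growing controls most, which would narrow the difference.

At harvest, paraformaldehyde holds the cell's GFP in place before ethanol permeabilizes it, and its DNA content is preserved. Does our gate then pick an unrepresentative subset? We expect 75–80% green in every arm, so we are comparing the same large majority. The excluded cells mostly lack plasmid and are being poisoned by G418, so including them would blur the result. To manufacture a 20-point shift, the gate would have to lose S-phase cells heavily and only with the two targeting hairpins, which is implausible.

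Could our cell instead die in S phase and vanish? That would need substantial selective killing, and with all else equal it would raise the G2/M share among survivors or deplete it downstream, while producing obvious cell loss. It is a less natural explanation, and viability and sub-G1 events in these samples would flag it.

We can conclude that depleting EBNA-3A makes Sal cells accumulate in G0/G1 at the expense of S phase, consistent with impaired G1-to-S progression. Agreement between two hairpins makes an off-target cause unlikely. DNA content alone doesn't separate G0 from G1, distinguish permanent arrest from delay, or identify the mechanism.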